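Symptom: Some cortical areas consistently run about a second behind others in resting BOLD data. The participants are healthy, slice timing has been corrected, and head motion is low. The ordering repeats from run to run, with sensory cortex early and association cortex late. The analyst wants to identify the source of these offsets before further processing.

Most people first regress out the global signal, perhaps shifted voxelwise, to remove a supposed circulating wave. Expect offsets to survive. They most likely arise because local hemodynamic responses differ in speed, which delays network fluctuations and responses to simultaneous stimulation as well. To diagnose this, cross-correlate voxels with their own network's time course, record the peak shifts, and compare them with global lags over shared voxels. Choose networks spanning an appreciable lag range. If the maps correlate, use the global lags as approximate regional timing corrections. Reports vary between groups, so run this comparison before correcting.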